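How can a resistant bacterium pass a correctly performed susceptibility test? Staphylococci are screened by the width of the growth-free ring around an antibiotic disc, with one pass mark for all species. Staphylococcus pettenkoferi usually gives very broad rings, which is probably why some resistant isolates still clear the mark.

A related surprise awaits those who magnify cells by embedding them in a gel and swelling it. The microtubules under a trypanosome's surface finish farther apart than predicted, probably because expansion depends on composition, and software searching near the predicted spacing can overlook them. Each method takes its yardstick from something other than the thing measured.

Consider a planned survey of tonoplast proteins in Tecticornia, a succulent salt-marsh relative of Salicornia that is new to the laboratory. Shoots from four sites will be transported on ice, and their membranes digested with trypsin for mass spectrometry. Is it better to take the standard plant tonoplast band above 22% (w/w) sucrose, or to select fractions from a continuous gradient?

The first choice fixes a boundary from experience with other organisms, which predicts their values whether or not the newcomer shares them. The 22% layer corresponds to the pass mark, and the collected band to the search window. Denser tonoplast would escape collection, leaving an unrepresentative protein list. An image can be searched again, but discarded membranes are gone, so the broad search must come first.

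Tonoplast cannot be assumed to be lightest: in Salicornia bigelovii shoots it bands at an estimated 26–31% sucrose. For Tecticornia this is only grounds for suspicion, which the continuous gradient should settle. Use 20–45% sucrose at 100,000 × g for about 14 hours at 4°C. Determine the density of twelve fractions and probe each for tonoplast, plasma membrane and thylakoid markers. Adopt the light cut only if it would capture most of the tonoplast marker, and otherwise flank the measured peak with new steps.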